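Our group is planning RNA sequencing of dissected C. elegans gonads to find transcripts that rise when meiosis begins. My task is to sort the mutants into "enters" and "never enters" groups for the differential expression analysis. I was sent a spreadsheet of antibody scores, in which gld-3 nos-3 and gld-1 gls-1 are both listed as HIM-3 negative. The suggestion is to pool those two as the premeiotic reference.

Pooling would put meiotic cells into my reference and could blur the differences we want. The gld-1 gls-1 germ line enters meiosis despite undetectable HIM-3, since a marker can vanish with its RNA regulators while the transition proceeds. Only one allele combination supports this, so I will stain ours before assigning groups. If nucleoplasmic REC-8 declines, crescents appear, and the nuclei from there on show envelope phospho-SUN-1, the strain belongs under "enters". I will reserve "never enters" for strains retaining nucleoplasmic REC-8 everywhere and lacking both meiotic morphology and meiotic markers.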